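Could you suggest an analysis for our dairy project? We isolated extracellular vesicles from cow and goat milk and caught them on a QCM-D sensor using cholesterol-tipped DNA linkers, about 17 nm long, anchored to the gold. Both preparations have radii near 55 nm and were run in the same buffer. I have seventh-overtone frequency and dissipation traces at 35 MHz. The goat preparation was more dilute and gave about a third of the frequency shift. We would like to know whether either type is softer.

Compare them by the prefactor a in ΔD = a|Δf|^0.85. Vesicles on linkers interact through the liquid even when sparse, so ΔD/|Δf| keeps climbing as coverage falls. Identical vesicles would look nearly 20% more dissipative at your goat sample's loading. A straight-line intercept won't fix that, because the ratio reaches no measurable plateau.

Start by resetting both baselines just before the vesicles arrive. Keep the stretch from clearly above noise and drift to the end of binding, and bin it so the plateau carries no extra weight.

Next, fit each log ΔD versus log |Δf| slope. If both are near 0.85, average ln ΔD − 0.85 ln |Δf| for each run and exponentiate to get a. Check that this quantity has no trend, then repeat using only the frequency range both milks cover. If the slopes disagree, simply compare ΔD at one shared |Δf|.

Quote a with its exponent, units and range. With size, linker and buffer matched, a reproducible difference could reflect softness, although a remains an empirical index and gives no modulus.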